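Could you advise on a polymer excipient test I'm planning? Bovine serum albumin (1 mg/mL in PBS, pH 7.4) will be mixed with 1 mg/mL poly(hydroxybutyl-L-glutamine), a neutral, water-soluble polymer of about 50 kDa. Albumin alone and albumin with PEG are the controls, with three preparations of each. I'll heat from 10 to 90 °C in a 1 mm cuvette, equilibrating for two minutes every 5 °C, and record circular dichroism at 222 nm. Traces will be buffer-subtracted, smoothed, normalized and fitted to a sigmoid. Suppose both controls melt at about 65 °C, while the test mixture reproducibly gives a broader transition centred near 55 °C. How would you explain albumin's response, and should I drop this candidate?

The signal at 222 nm comes from every peptide backbone in the cuvette, and your polymer is itself a polypeptide. Poly(hydroxybutyl-L-glutamine) is substantially α-helical in cool water and loses that helix gradually on heating. Buffer subtraction leaves this contribution in the trace, and PEG cannot control for it because it is achiral.

The contribution should be large. At 1 mg/mL each, you have roughly 5 mM polymer residues against 9 mM albumin residues. Albumin loses only part of its helicity on heating, so the polymer's signal change could be comparable to the protein's. Adding a broad polymer melt, much of it at lower temperatures, to an unchanged albumin transition at 65 °C could readily give a broader curve with a fitted midpoint near 55 °C. Smoothing and normalizing would hide the clues, and the result would be perfectly reproducible.

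Real destabilization through polymer binding is possible, but a 10 °C drop would require appreciable preferential binding to unfolded albumin. That is a lot to expect from a neutral, hydrophilic polymer at roughly one chain per protein molecule.

Most likely, then, albumin still melts near 65 °C and you are seeing two overlapping transitions, so don't drop the candidate on this result. Run the polymer alone at 1 mg/mL through the same heating programme, and subtract its raw ellipticity from the mixture's at each temperature before normalizing or fitting. Check that the detector voltage stays in range, and use a shorter path if necessary. If the corrected curve overlays albumin alone, the shift was an artefact. Because subtraction assumes the two components behave independently, confirm with albumin's tryptophan fluorescence, to which the polymer should contribute essentially nothing. Only a shift that persists in those measurements should count against the excipient.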